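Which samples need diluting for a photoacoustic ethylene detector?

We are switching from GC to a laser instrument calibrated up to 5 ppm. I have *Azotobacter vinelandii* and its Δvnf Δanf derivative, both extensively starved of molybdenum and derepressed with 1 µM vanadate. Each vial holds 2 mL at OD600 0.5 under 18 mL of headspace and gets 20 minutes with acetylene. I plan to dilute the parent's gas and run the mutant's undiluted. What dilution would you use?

Dilute both about twentyfold to begin with. You might expect only a trace from a strain whose remaining nitrogenase normally needs Mo, but this mutant can be as active as its parent. It accumulates plenty of NifDK, plausibly carrying the vanadium cofactor, whose biosynthesis genes it still has.

Estimate headspace ppm as 25 × rate × OD600 × culture mL × minutes / headspace mL. With a planning rate of 1.8 nmol/min/mL at OD600 1, you get 25 × 1.8 × 0.5 × 2 × 20 / 18 = 50 ppm. Undiluted mutant gas would be ten times over your range, whereas the dilution brings it to 2.5 ppm. That rate rests on little evidence, so try one vial per strain first. Take your background from identically diluted cell-free vials containing acetylene.

Keep the GC for ethane, and make sure it can see 0.3% of the ethylene level. Expect around 0.6% in both strains. Finding it in the mutant does not show that Vnf or Anf proteins are present, so check by PCR and immunoblotting before doubting your stock.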